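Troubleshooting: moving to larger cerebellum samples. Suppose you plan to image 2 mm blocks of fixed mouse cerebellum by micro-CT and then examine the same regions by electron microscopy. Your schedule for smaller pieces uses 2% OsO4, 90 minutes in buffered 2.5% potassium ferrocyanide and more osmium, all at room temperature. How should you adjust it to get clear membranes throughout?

The usual approach is to keep the times or scale them all by depth squared, but neither is dependable for ferrocyanide. Ninety minutes can leave gradients at 2 mm, yet the bath strips osmium from the surface inward, and very long exposure can disintegrate tissue. At room temperature, 17–22 hours followed by more osmium can stain evenly. Follow a protocol validated for your size in full. If none fits, fully process spare blocks with ferrocyanide times up to about 24 hours, and keep one that suits both edge and core under the electron microscope.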